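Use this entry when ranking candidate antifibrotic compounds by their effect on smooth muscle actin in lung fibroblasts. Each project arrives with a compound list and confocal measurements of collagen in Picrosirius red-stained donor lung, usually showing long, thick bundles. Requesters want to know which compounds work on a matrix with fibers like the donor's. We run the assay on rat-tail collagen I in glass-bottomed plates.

1. Build the matrix with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, because rankings on fine fibers may not carry over to bundles. Plain gels are finest, gelling at 4 °C bundles less effectively, and heavier PEG gives shorter, thinner fibers, possibly owing to viscosity.
2. Start near 200 mg/mL final PEG, from occupancy × M / (2.52 × R³), using 1, 8000 g/mol and 2.5 nm. Test flanking concentrations, because the hydrodynamic radius R is estimated.
3. Mix equal parts double-strength PEG in PBS and 2.25 mg/mL collagen at pH 7.5, so that assembly begins under crowding.
4. Allow one hour at 37 °C, then rinse twice with PBS to remove soluble polymer.
5. Compare confocal reflectance images with the donor images using one ridge-detection routine, since the supporting evidence is from a single laboratory.
6. Include osmotically matched 400 Da PEG wells as fine-fibered controls, and record stiffness, because bundling raises it severalfold and stiffness can itself activate fibroblasts.
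7. Seed, dose and rank against vehicle wells of the same formulation, so that matrix effects are not mistaken for drug effects.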